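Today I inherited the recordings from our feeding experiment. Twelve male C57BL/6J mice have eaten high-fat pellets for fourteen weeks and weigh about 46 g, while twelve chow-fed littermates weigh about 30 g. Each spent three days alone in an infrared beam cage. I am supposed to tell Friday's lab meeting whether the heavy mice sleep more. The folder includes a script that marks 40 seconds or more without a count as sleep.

That script suits healthy lean mice, but here it could erase the answer. By EEG, diet-induced obese mice sleep an extra hour or two daily, notably in darkness, yet beam scoring can make the groups look alike. Perhaps wider bodies trip beams with smaller movements, though that is untested. Rerunning at 20, 30 or 50 seconds would not reassure me, because those cutoffs fail too.

For Friday, I will compare counts per mouse by light phase and in two-hour bins. The slide will say, "These data measure locomotor activity and cannot establish whether sleep differs." I cannot infer sleep from lower counts either, since diet can change sleep without a matching change in movement.

To answer the actual question, I will request EEG/EMG in both groups. I will provide bedding and nesting material and track weights, because tethers combined with sparse cages can stall high-fat weight gain. If we still want the script, I need simultaneous beam recordings to check its error against EEG in each group and phase.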